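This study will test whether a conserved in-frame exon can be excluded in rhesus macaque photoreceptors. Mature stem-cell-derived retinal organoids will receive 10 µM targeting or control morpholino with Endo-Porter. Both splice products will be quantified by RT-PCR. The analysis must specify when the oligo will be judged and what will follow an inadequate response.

These photoreceptors are nondividing and embedded in tissue, so skipping may accumulate for weeks, making an early verdict falsely negative. The primary endpoint will therefore be 100 × skipped / (skipped + full-length) on day 28, comparing single and weekly dosing with age-matched controls. Planning values are about one third and over one half, respectively. Because these are tentative and unverified in macaque, weekly harvests will check the trajectory. An inadequate response will trigger longer culture or additional doses before any concentration increase, which risks toxicity.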